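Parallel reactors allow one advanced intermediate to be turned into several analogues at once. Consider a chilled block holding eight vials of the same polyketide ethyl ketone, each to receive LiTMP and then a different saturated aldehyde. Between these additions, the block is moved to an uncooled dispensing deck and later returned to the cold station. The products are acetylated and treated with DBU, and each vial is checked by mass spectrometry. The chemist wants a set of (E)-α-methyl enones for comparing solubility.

The time on the dispensing deck can decide the isomeric purity of the whole set. When the LiTMP enolate of a complex ethyl ketone warms past −30 °C, the enone eventually obtained may be only about three-quarters E. An enolate taken no higher than −50 °C generally gives excellent selectivity.

This is easily overlooked, because E1cB elimination is expected to favour the stable alkene whatever its precursor, and both isomers have the same mass. Yet neither returning the block to the cold station nor increasing the DBU reliably removes the effect. One possible explanation is that warming reorganizes the enolate, giving different proportions of adducts, each with its own elimination selectivity.

Arrange the work so that the block is cooled throughout enolization, and place probes in representative edge and centre vials. Dispense 2 equivalents of LiTMP dropwise into each ketone solution (about 0.05 M in THF) at −78 °C. After 30 minutes, raise the contents to −50 °C for 20 minutes, then lower them to −78 °C again. Add 1.5 equivalents of aldehyde, allow 2 hours, and quench with aqueous bicarbonate. Chromatograph each reaction, keeping its diastereomers together.

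Next, expose each product to 4 equivalents of acetic anhydride and 5 equivalents of DMAP in THF for 30 minutes at 0 °C. Quench with pH 7 buffer and purify. Eliminate overnight at room temperature with 35 equivalents of DBU in THF, and quench with the same buffer.

Record a crude proton spectrum before the final purification. The β-vinyl integrals give the isomer ratio, with E usually the downfield signal near δ 6.6. An NOE between the α-methyl and γ-protons secures the assignment. Overall yields of around 60–65% are a fair expectation, and vials that became too warm may need separation or remaking.

The guidance rests on a few related ketones and may not extend to simpler ones or other bases. For a new scaffold, compare enolization temperatures in small trials carried through to the enone.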